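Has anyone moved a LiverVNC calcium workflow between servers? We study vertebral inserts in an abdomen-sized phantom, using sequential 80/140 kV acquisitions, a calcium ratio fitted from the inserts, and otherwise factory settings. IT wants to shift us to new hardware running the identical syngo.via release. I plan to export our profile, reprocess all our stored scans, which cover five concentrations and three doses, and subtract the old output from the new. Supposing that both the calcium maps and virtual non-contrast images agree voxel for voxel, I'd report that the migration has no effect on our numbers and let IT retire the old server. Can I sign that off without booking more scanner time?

The same software release, given the same images and parameters, should produce the same output. For the migration to change the numbers, something would have to differ in the settings or the computation, and the question is whether such a difference could escape the proposed subtraction.

The most plausible candidate is an incomplete profile transfer, with the fitted calcium ratio reverting to a default iodine value or a smoothing setting changing. Either would alter the decomposition of the inserts and appear in the difference images. Different hardware could change numerical rounding or the registration of the sequential 80 and 140 kV images, but any consequential change would also appear. Comparing both the calcium maps and the virtual non-contrast images covers both outputs of interest, and five concentrations at three doses exercise the range of signal and noise actually studied.

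Agreement could be empty if the new server merely displayed copied results, but the plan is to reprocess the stored scans, which removes that concern. Both servers could also share a bias from beam hardening or the fitted ratio. That would bear on the accuracy of the method, whereas the claim here is only that moving it changes nothing.

Fresh scans would add noise, repositioning and possible scanner drift, none of which depends on the server. Reusing identical input is the more sensitive test, and because every stored scan is included, there is no untested part of the existing dataset.

Yes, if the outputs agree voxel for voxel, the migration can be signed off with high confidence and without more scanner time. The report can state that this workflow gives identical results on the new hardware across all tested concentrations and doses, and IT can retire the old server as planned.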